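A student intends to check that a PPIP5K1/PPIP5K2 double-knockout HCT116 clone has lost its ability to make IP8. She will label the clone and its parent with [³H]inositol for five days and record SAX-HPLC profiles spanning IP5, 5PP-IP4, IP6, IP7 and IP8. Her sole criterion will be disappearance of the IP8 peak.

Question 1. When can matching a peak to a standard mislead in such profiles?

It can mislead when the aim is to quantify 5PP-IP4. HCT116 cells without IP6K1 and IP6K2 retain some unidentified signal at that position, and an adjacent minor IP5 peak increases. That measurement needs separate integration windows and an IP6K-null comparison.

Question 2. Does this affect her criterion?

No, because she is scoring only IP8. The two minor peaks emerge before IP6, whereas IP8 emerges much later, after IP7. Neither contributes counts to her window, so an IP6K-null line would supply no useful correction.

Question 3. How should she reach her verdict?

She should locate IP8 with a standard, integrate the same window in both lines, subtract counting background, and normalize to lipid counts. Comparable IP6 labeling will show that a missing peak isn't simply a weak sample. If IP8 is clear in the parent and undetectable in a well-labeled clone, she should accept the clone as passing her test.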